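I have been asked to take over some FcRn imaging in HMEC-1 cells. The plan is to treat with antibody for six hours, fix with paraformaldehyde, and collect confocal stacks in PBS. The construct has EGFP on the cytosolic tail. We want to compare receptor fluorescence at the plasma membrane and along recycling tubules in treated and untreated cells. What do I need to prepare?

I would be wary if I were scoring lysosomes, where this tag can go unseen after fixation even though ligand is present. For that job I would permeabilize at neutral pH and stain for LAMP-1.

But my regions are the cell surface and recycling tubules. On both, the tail's EGFP faces the cytosol, away from luminal acid and lysosomal proteases, so plain fixation will do. I will fix as planned, keep the acquisition settings constant, and compare background-subtracted GFP between the two groups.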